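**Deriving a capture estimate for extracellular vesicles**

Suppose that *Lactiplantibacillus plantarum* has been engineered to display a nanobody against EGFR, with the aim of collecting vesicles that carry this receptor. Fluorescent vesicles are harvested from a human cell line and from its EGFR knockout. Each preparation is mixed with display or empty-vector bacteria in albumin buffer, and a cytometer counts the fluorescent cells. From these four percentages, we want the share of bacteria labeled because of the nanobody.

On display cells, receptor-bearing vesicles give roughly S = C + A, meaning capture plus adhesion. Knockout vesicles give their own adhesion, K. Thus S − K = C − (K − A), which understates capture whenever knockout vesicles are stickier.

They may be, because they retain glycoproteins that can bind bacterial lectins, which albumin leaves unblocked. To shrink K, try 50 mM methyl-α-D-mannopyranoside in every binding tube. Measure A using receptor-bearing vesicles on empty-vector cells, giving C ≈ S − A.

This remedy is unproven for vesicles, so confirm against sugar-free tubes that K falls while S holds.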